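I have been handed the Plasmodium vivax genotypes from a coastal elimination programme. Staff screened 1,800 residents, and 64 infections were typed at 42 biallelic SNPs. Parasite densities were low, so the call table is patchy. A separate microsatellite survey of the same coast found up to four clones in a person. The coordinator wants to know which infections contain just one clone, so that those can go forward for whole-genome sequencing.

My first job is to choose a realistic ceiling on clone number. I will use THE REAL McCOIL's categorical method with maxCOI at 4, as the microsatellites support, and the starting value M0 at 2. I am tempted to allow 20 and trust homozygous calls to exclude high values. At low transmission, though, a sample without one heterozygous call can then receive an estimate in the teens, and I would discard exactly the material we want. If other coasts join, each gets its own cap by the same rule.

Next comes sample size, which is 64 infections, however many residents were screened. I need to confirm that each locus has the default minimum of 20 samples. Allele frequencies are fitted along with clone number, so sparse loci could matter, although the cause of the inflation is unresolved and may involve poor convergence.

Then I will list each sample's fractions of missing, heterozygous and homozygous minor-allele calls. Patchy samples, and those with more minor than major calls, need the closest look.

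For each estimate m, I will average 1 − p^m − (1 − p)^m over called loci, with p the allele frequency, and compare that with observed heterozygosity. This assumes unrelated clones, and vivax relapses often carry relatives, so it is only a consistency check.

Finally, I will repeat the fit with caps of 6 and 10 and different starting values, comparing all individuals, including the single-clone calls. A homozygous sample that jumps is an artifact. A sample at 4 with heterozygosity supporting more means I should raise the cap, because a low one hides complex infections. If the microsatellite records prove unusable, I will report several caps.

The support for this comes from simulations where the true maximum was known, which flatters it. I would not carry a tight cap into a high-transmission region.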